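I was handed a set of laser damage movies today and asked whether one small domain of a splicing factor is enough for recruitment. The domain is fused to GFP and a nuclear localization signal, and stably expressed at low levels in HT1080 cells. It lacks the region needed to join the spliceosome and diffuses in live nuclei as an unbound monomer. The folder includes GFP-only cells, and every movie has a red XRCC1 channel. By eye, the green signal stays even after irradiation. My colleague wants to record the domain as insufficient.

First I need to confirm that each nucleus was actually damaged, because a negative means nothing without that. I will look for an XRCC1 stripe and keep cells on that basis before measuring the green channel.

Is there any reason to distrust a flat trace here? There would be with an intact splicing factor at low expression. Most of it can be occupied in splicing, so that a stripe only shows after overexpression or after blocking transcription or splicing. But this fragment cannot join the spliceosome and already moves as an unbound monomer. There is no engaged pool to release, so I have no reason to request inhibitor treatments or a brighter line. Ordinary quantification will answer the question.

I will check the timestamps to be sure imaging began right after the laser, since a brief response could hide in a gap. Then I will correct drift, draw the track from the red channel, outline the nucleus and subtract the background measured outside the cell. The green signal needs to be comfortably above that background and unsaturated.

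For each frame I will work out R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. The nuclear term takes care of overall fading. Running the same calculation on undamaged strips gives me the noise. A rise above one beyond that noise counts as recruitment, and a corresponding fall counts as exclusion. The GFP-only cells go through identical processing, which will also expose bleed-through from XRCC1 or bleaching along the track.

I will inspect individual traces before averaging by imaging day. If XRCC1 arrives and the domain stays within the noise, just like GFP, then my colleague is right. I will write that this tagged domain is not sufficient for detectable recruitment under these conditions. Whether the full protein needs the domain is a separate question.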